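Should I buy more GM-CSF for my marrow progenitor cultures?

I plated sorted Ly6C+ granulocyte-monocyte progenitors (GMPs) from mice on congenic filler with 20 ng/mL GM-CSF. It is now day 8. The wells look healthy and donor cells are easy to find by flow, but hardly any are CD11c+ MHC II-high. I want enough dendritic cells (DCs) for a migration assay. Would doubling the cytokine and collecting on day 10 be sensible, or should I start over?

What stands out is that you started from Ly6C+ GMPs. Like other GMPs, they give their peak of MHC II-high DCs beyond the second week, even though "committed progenitor" sounds fast. The familiar day 7 peak belongs to monocyte-dendritic cell progenitors. Few DCs on day 8 is therefore expected, and day 10 will still be early.

Keep your plates and run them out to three weeks, refreshing half the medium every three to four days. Above roughly 10 ng/mL, extra GM-CSF reportedly alters yield without altering timing.

Aim for somewhere between days 16 and 21. Only one lab's work underlies that window, so check spare wells on days 14, 17 and 21. For each, calculate total live cells × proportion that are donor × proportion of donor cells that are DCs. Go by that number, as the percentage can climb while the culture shrinks.

At harvest, gently pipette off the loose cells and sort the live donor CD11c+ MHC II-high population. It should be largely CD32b-positive. Exclude MHC II-intermediate cells, since those include precursors that also carry CD32b.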